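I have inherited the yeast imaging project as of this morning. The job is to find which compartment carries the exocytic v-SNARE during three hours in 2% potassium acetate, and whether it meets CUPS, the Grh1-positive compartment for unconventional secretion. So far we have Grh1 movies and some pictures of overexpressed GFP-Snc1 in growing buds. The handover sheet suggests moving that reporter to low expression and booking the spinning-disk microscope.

My biggest decision is which paralog to tag. Those bright buds owe much to overexpression. At low levels, Snc1 will be diffuse in nearly all starved cells, leaving me nothing to track. Snc2 should remain bright on a remodeled trans-Golgi network (TGN), although the reason for the difference is unknown.

First, I will integrate one GFP at the N-terminus of SNC2, at its own locus under the SED5 promoter. That only approximates native expression, and the evidence covers one background and medium, so I will make the matching SNC1 strain as a check. Adding tandem GFP would not rescue Snc1.

Second, I need a TGN marker that cannot fall off. Starvation depletes Golgi PI4P and releases its sensors and clathrin, so I cannot assume that Sec7 stays either. I will put three mCherry copies on the C-terminus of the integral protein Drs2. Snc2 keeps GFP because its mCherry fusion is dim. N-terminally tagged Tlg2 is my fallback for the early TGN.

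Third, I will inspect growing cells, looking for four to six TGN puncta and for Snc2 mainly inside cells and at large-bud necks.

Fourth, I will image soon after the shift and again near three hours. Drs2 should gather into one to three larger foci, becoming fewer with time.

Fifth, I will score the fraction of cells with foci in each channel, and only then calculate Pearson correlations. Both proteins overlap with Tlg2, but I must establish their direct overlap myself.

Finally, I will take whole-cell stacks about every ten seconds, because TGN residents come and go, with Tlg2 preceding Drs2. I will film GFP-Snc2 against red Grh1 in the same way. Contacts should be brief and appear in only a small minority of cells, so snapshots could easily miss them.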